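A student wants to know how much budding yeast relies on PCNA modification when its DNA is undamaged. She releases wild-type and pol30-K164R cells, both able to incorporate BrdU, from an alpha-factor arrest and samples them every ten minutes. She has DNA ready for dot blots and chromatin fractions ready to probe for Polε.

**Would slower incorporation in the mutant answer her question?**

No, because the substitution may impair PCNA itself. Fission yeast K164R behaves as a partly defective clamp. Its slow bulk replication is not reproduced by deleting the ubiquitin ligase Rad18, and its low DNA-bound Polε is not reproduced by deleting Rad18 or the SUMO ligase Pli1. Neither defect should be credited to lost modification.

**Which strains should she add?**

She needs rad18Δ and siz1Δ, which lacks budding yeast's main K164 SUMO ligase, each alone and combined with K164R. She should score entry and progression separately, and assign a defect to a modification only when the ligase deletion shares it and the double mutant is no worse. Reports differ between labs, and SUMO dominates in undamaged budding yeast, so she must establish the answer in her own strains.

**Would normal bulk incorporation in rad18Δ make ubiquitylation irrelevant?**

No. Fission yeast rad18Δ has delayed late-replicating regions, less loaded PCNA and more single-stranded gaps. She should compare sequenced BrdU profiles at equal overall replication, blot late-S chromatin for PCNA and test S1 nuclease sensitivity.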